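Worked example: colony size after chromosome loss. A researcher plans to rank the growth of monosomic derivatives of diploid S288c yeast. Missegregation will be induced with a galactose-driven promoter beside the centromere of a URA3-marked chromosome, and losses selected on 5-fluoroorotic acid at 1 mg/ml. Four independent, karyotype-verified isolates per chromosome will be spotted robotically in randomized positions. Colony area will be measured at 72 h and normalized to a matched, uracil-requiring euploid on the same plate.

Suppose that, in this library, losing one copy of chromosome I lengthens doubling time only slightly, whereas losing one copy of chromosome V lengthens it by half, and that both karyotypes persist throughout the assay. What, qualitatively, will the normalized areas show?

Colony area reflects doubling time only indirectly, so the question is whether anything between the two could erase or reverse the stated difference.

Strain background is one candidate. SSD1 status strongly influences tolerance of extra chromosomes, and the costs of chromosome loss may also vary among strains. However, S288c carries functional SSD1, the euploid control shares the background, and the doubling times are already specified for this library. Background could limit how far the ranking generalizes, but it cannot change the ranking here.

The selection is another. Cells recovered on 5-fluoroorotic acid require uracil, which could make them look unfit beside a prototroph. The matched, uracil-requiring euploid removes that difference. Karyotype verification excludes isolates that merely mutated or lost the marker, and both monosomies are stated to persist.

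The remaining concern is the late endpoint. Colonies grow exponentially only at first, after which nutrient supply and expansion at the rim limit them, allowing slower strains to narrow the gap. Taking a rough euploid doubling time of 90 minutes, the chromosome V monosome would need about 135 minutes, and so would take 30 hours to complete the doublings that the euploid manages in 20. Erasing that delay would require all colonies to stop at the same size well before imaging. Yeast spots ordinarily continue to expand at 72 hours, so compression is likely but a complete loss of the difference is not. Randomized positions keep edge and neighbour effects from favouring either karyotype.

The chromosome I monosomes should therefore have normalized areas close to or slightly below 1, possibly indistinguishable from the euploid, while the chromosome V monosomes should be clearly smaller. The areas will give the correct ranking, although they should not be read as proportional to growth rate.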